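Can a reproducible measurement miss much of its target? Adrenal tumour cells plated in drops of gel can migrate and form organoids on the surrounding plastic. Counts confined to the drops fall short, however often they are repeated.

Western blots of worms homogenized without detergent have a similar weakness. The clearing spin carries membrane-bound proteins into a pellet that nobody loads, and every replicate understates them. In both procedures, the target's location determines whether it is counted.

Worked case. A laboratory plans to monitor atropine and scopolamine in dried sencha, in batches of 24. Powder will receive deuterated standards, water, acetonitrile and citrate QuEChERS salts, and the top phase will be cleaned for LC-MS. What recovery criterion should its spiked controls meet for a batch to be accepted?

This procedure also abandons a fraction, and a consistent loss into it can pass for good performance. The bottom phase is the counterpart of the unsearched plastic and the pellet. Hydrating spiked tea gives markedly smaller alkaloid peaks, probably because the protonated bases stay below. The deuterated standards suffer equally, so corrected recovery can approach 100% while faint positives disappear.

The criterion should therefore include absolute recovery: the raw area of a blank spiked before extraction, divided by that of one spiked afterward. Establish it first without water, shaking 2.5 g in 20 mL of acetonitrile for 30 minutes and then adding 1.6 g of salts. Measure the hydrated version at the same acetonitrile volume, adopt it only if it performs better, and set batch limits from the method retained.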